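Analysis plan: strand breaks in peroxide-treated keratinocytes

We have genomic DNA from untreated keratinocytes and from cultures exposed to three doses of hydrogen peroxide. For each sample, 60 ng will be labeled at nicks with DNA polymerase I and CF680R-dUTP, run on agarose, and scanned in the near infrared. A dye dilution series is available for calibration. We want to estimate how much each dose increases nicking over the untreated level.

Loading these reactions directly would overstate incorporation and flatten the dose response. CF680R-dUTP stocks carry fluorescent impurities that migrate with genomic DNA, however far ahead the free nucleotide runs. If that background equals the untreated sample's true signal, a fivefold increase reads as threefold. Dye calibration cannot remove it.

We will therefore pass every stopped reaction through a P30 gel-filtration spin column, which retains small molecules, and load the flow-through.

Because the size of the background is not established, we will run no-DNA and no-polymerase controls, each with the full amount of dye, before and after cleanup. Both must be nearly blank at the genomic position afterward, or we will purify again.

Recovery varies, so DNA will be measured after the column. Using an in-gel calibration, we will calculate:

Dye per µg = (sample intensity − no-polymerase intensity) / (calibration slope × µg DNA in the band).

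Mixtures of treated and untreated DNA at constant mass will test linearity. We will report fold changes, since one nick can acquire several labels.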